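Fission yeast lacking the anchoring protein Pxl1 often build their dividing wall off centre. Fusing GFP to the wall-making enzyme Bgs1 partly corrects this, possibly by making the enzyme more stable or active. Anyone watching only tagged cells therefore underestimates Pxl1. A marker attached to working machinery can change how often the event being counted occurs.

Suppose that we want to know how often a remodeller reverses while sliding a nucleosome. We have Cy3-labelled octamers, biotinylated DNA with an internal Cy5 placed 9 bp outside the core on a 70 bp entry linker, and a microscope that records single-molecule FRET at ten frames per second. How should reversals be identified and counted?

Here too the marker rides on a working part, since Cy5 must be hauled into the tightly wrapped core. The DNA corresponds to Bgs1, and the reversal count to the tally of misplaced walls. The direction of error, however, is particular to each system. The yeast tag conceals failures, whereas an entry-side dye can create them, probably through its bulk. DNA that advances and slips back would make the motor seem naturally reversible. Findings vary between laboratories, so test the construct before counting.

Run native-gel sliding reactions on entry-labelled, exit-labelled and unlabelled nucleosomes with identical linkers. For each, divide product intensity by total nucleosome intensity. Then record FRET with no enzyme, enzyme alone, enzyme with a non-hydrolysable analogue, and enzyme with ATP. Binding alone can produce roughly half the rise and reset just as often, so assign only the excess to hydrolysis. If the entry label lowers the fraction shifted, describe abrupt resets as possible abortive attempts, and seek true reversals with an exit-side dye, retaining the long entry linker.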